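Measurements overlook real things when the signal has requirements of its own.

The technique BioID reveals a protein's neighbours by tagging them with biotin. Being close is insufficient, however. Some proteins barely accept the tag, perhaps because few suitable amino acids are exposed, and so they seem to be elsewhere.

Antibody staining of the copper transporter ATP7A has a similar blind spot. It works when the molecules crowd into the cell's Golgi compartment, so an abundant but dispersed variant appears to have been destroyed.

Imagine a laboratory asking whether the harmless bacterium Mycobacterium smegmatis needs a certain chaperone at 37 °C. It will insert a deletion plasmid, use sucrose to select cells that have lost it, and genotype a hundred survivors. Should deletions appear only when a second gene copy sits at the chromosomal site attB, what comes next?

Here too the signal lies several steps beyond the question, and failure at any step looks the same. Growth corresponds to nearness or abundance, while emerging from recombination, competition and sucrose corresponds to taking the tag or crowding together. An optional chaperone could thus be pronounced indispensable.

Some mutants that resist isolation grow almost normally, though how often and why are unknown. The next experiment is to evict the second copy from the deleted strain, using an empty attB vector with another resistance marker and selecting only for the newcomer. An equal dose of vector bearing the gene serves as the control. If DNA tests confirm replacement by the control alone, the gene is very likely essential. If both replace it readily, the laboratory has its answer and its mutant together.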